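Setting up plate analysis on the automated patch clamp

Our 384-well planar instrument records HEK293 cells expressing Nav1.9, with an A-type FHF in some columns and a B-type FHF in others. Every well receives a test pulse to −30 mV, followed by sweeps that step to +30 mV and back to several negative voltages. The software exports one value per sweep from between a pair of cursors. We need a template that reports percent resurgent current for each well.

1. Close the peak-search cursors before the slow inward rise begins in B-type wells. Resurgence in Nav1.9 peaks around 2 ms after repolarization, whereas the slow current needs no FHF. Cursors spanning the step can make negative wells look positive.
2. Open the search as soon as B-type tails have largely subsided. Waiting until 4 ms loses about a fifth of the peak at −70 mV. Verify the timing with normalized overlays, because temperature, solutions and clamp speed can alter it, and then lock both cursors.
3. Keep leak correction on, but disable any end-of-step baseline. It would remove current that had not yet developed at the peak.
4. Export 100 × (inward peak between the cursors)/(transient peak at −30 mV), which adjusts for expression in each well.
5. Add 1 s repolarizations to confirm that only the early component decays, and export the final current separately. It is probably window current. Check its voltage dependence against activation × availability × (V − Erev), measured with the matching FHF.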